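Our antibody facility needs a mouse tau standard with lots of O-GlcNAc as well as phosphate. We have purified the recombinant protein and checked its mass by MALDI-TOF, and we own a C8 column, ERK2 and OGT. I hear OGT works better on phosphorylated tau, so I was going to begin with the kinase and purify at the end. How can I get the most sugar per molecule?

Best answer: Save the kinase for the end. The improvement you heard about is modest, and phosphorylation costs you the ability to select sugar-rich tau on C8. Use OGT first, slice the C8 peak finely, and pool the heaviest fractions, where each added 203 Da represents one GlcNAc. Desalt the lighter ones and repeat both steps. Then desalt your pools and add ERK2, whose overall output hardly depends on the sugar. Your mouse construct may behave differently, so verify on an aliquot that fraction masses differ and that phosphorylation matches a sugar-free control.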